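Cold storage can keep a preparation looking sound while its most delicate abilities disappear. I have been reading about microsporidia, parasites whose spores are fed to different worms to see which become infected. Frozen stocks can pass on a highly susceptible species and fail on a more resistant one, probably through weakening, though whether from freezing or age is unknown. My takeaway is that an easy control cannot certify stored material for a harder test.

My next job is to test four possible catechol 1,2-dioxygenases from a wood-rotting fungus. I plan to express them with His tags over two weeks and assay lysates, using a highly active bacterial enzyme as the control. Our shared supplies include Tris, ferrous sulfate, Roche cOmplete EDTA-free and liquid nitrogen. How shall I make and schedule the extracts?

If I stockpile them, they become my frozen spores. The vigorous control would be my easy host, still giving a signal when a modest candidate had dropped below detection. I might cross off a real enzyme. One yeast relative loses its activity on freezing, which is grounds for suspicion here.

Simply repeating with fresh material, as the parasitologists would, leaves another problem untouched. That yeast enzyme is also almost completely inhibited by cOmplete EDTA-free. The responsible ingredient is unknown, and I could not have guessed this from the spores.

I will therefore lyse each fresh pellet cold at pH 7.5, without cocktail or EDTA, and measure at once with 0.5 mM catechol. To learn whether my enzymes share the sensitivity, I will add cocktail to a side portion. If proteolysis appears, I will test inhibitors singly or purify promptly. Iron loading and annotation become suspects only after fresh, inhibitor-free lysate fails.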